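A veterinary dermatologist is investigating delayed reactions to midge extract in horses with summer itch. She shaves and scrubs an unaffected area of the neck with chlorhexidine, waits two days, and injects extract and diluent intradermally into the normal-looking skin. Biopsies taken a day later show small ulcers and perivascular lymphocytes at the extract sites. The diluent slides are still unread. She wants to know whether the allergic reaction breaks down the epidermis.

Question 1. What should she be ready to find on the diluent slides, and why?

Answer. She may find the same lesions. Shaving and scrubbing can by themselves produce focal ulcers and mixed perivascular inflammation in horses. Neither a short rest nor a normal appearance guarantees healing.

Question 2. How can she tell whether the extract caused any ulcers?

Answer. She should score coded slides, keeping epidermal and dermal scores apart, and compare each horse's extract site with its diluent site. Prepared but uninjected skin and untouched skin will show what preparation contributes. Only ulceration above the prepared background can be credited to the extract.

Question 3. If all prepared sites are equally ulcerated, does the reaction spare the epidermis?

Answer. She cannot tell, because existing damage could mask its effect. She should repeat the work with gentle clipping, identical handling of sites and no shaving until the moment of biopsy. This change has not been validated, and evidence on ulcer frequency and healing is sparse, so a few preliminary biopsies should confirm that control epidermis stays whole.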